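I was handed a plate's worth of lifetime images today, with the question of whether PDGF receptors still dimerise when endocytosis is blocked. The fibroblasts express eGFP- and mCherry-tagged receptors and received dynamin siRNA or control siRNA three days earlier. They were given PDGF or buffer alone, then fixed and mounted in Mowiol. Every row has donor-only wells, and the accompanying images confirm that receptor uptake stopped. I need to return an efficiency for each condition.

A measured decay pools all the light reaching the detector, so a fluorescent inhibitor can pass for FRET. Dynasore can linger through fixation and washing, fill the mountant and pull eGFP from roughly 2.0 to 0.7 ns, which even treated donor references cannot reliably correct. With that drug I would want blanks first and an acceptor anisotropy check. Here, though, dynamin was removed by siRNA, so there is no inhibitor to glow. I'll calculate E = 1 − τDA/τD as usual, using each row's lifetimes with and without acceptor.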